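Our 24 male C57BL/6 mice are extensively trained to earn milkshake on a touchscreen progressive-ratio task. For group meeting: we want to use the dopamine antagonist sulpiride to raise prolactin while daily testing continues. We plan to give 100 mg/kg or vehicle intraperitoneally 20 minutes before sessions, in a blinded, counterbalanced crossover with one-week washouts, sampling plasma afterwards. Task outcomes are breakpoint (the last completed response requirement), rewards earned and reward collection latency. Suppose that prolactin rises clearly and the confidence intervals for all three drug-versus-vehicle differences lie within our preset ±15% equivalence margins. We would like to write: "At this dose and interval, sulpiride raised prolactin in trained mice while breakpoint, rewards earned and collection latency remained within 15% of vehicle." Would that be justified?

The sentence makes two claims: that prolactin rose, and that three task measures stayed within a stated margin under these conditions. The first is given. The second requires confidence intervals inside preset margins, rather than merely nonsignificant differences, and that is also given. Whether 24 mice provide enough precision is therefore settled by the intervals themselves.

Timing could matter if testing ended before the drug acted. However, the pituitary lies outside the blood-brain barrier, and prolactin responds within minutes to blockade of its dopamine receptors, so a 20-minute lead is reasonable. The sample taken afterwards establishes the rise on the same occasion as the behaviour. Sulpiride enters the brain slowly and poorly, so a later session might give a different result, but the sentence is restricted to this dose and interval and makes no claim about central blockade.

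Carryover could shrink the differences if drug effects persisted into vehicle sessions. A week is 168 hours, against an elimination half-life on the scale of hours. Even an eight-hour half-life would allow 21 halvings, leaving less than a millionth of the dose, and circulating prolactin clears faster still. Counterbalancing distributes any drift from continued daily testing across both treatments, while vehicle injections account for prolactin released by handling.

A further possibility is that the measures cannot move. On a fixed schedule with capped rewards, mice might reach the maximum despite reduced motivation. A progressive ratio instead keeps raising the cost, and collection latency remains free to lengthen. Breakpoint and rewards earned are closely linked, and the reward count is the more compressed when requirements rise steeply, but breakpoint meets the margin in its own right, and the sentence does not present them as independent evidence. Extensive training may make performance resistant to disruption. That would limit extension to novice mice or to motivation in general, whereas the wording specifies trained mice and names the actual measures.

None of these considerations undermines what is being asserted. Given the supposed results, the sentence is justified as written.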